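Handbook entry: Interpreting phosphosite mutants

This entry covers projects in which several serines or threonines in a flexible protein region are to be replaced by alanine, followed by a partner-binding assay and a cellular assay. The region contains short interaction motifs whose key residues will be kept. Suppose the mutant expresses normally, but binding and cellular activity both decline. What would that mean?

A quick verdict of "regulated by phosphorylation" could mistake a damaged binding site for kinase control. In 53BP1, an alanine five residues ahead of an anchor reduces DYNLL1 binding, probably directly. Treat this as a risk to check in other proteins.

1. Map each motif's predicted footprint, because a partner can hold more than the key residues.
2. Test substitutions within footprints alone and together, because partial losses can add up. Include the parent and an anchor-disabled control to define the range.
3. Assay each with and without phosphatase, confirming complete removal, because leftover phosphate would blur the comparison.
4. Compare equally treated samples. A mutant that stays weaker implicates the residue itself. A parent that sinks to the level of an unchanged mutant probably depends on phosphate there.
5. If a flanking change weakens binding, first try a multi-site mutant sparing all footprints. Confirm normal binding, since the boundaries are estimates.
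6. Repeat the cellular assay with that construct, and limit your conclusion to the sites it alters.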